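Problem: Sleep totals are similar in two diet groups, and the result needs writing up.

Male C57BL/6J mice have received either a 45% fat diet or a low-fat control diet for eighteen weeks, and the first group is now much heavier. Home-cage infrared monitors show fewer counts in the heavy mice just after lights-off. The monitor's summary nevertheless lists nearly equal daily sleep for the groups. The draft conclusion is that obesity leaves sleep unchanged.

Likely cause: The monitor infers sleep from inactivity, usually at least 40 seconds without a beam break. This is reasonable in lean mice but can erase the one to two extra hours of daily sleep that EEG detects in obese mice, notably in the dark phase. Wider bodies may trip beams with smaller movements, although that explanation is untested. Diet can also change sleep without changing activity in step.

What will not help: Rescoring at 20, 30 or 50 seconds also fails to match EEG. A null result at every setting can simply be the same error repeated.

Remedy: The first two steps matter most.

1. Withdraw the conclusion about sleep. Compare raw counts per mouse by light phase and in two-hour bins, label them locomotor activity, and explain that they leave the sleep question open.
2. Record EEG/EMG in both diet groups through complete light and dark phases, and score sleep from those signals. Telemetry with video tracking can supply movement as well, but sleep scored from video needs its own validation.
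3. Weigh the animals throughout. Tethering in beam cages with little bedding and no nesting material can prevent normal high-fat weight gain.
4. If a proxy is needed later, run it simultaneously with EEG in each group and phase. For each mouse, calculate bias as proxy sleep minus EEG sleep. Mean obese bias minus mean lean bias is the error in the comparison, and it must be small relative to the expected effect. Test any adjusted cutoff on different animals.
5. If any diets were recently switched, regress each outcome on both current weight and percentage weight change.

Limits: The evidence is confined to males of this strain and rests on separately housed beam and EEG animals, so it offers no correction factor. Longer cutoffs and other sensors are untested and need the check in step 4.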